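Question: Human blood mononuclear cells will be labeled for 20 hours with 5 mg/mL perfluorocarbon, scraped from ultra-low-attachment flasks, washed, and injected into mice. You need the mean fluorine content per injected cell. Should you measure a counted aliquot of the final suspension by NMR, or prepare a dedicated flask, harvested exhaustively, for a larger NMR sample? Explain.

Model answer: Collection precedes measurement, and can distort a mixture whose members are unequally recoverable. Platelet-coated mouse neutrophils, for example, probably disappear into the waste during purification. Here, labeling can reduce measured CD11b+CD14+ monocytes to roughly 5–12% of their unlabeled frequency, possibly because they adhere or internalize CD14.

Such losses mislead only if the claim concerns the original culture or assumes its composition. This question concerns the injected cells. Anything remaining on the plastic enters neither mouse nor aliquot, and NMR detects fluorine regardless of CD14. An exhaustive harvest might sample a different population.

Use the well-mixed aliquot, and divide its fluorine content by its cell count as usual.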